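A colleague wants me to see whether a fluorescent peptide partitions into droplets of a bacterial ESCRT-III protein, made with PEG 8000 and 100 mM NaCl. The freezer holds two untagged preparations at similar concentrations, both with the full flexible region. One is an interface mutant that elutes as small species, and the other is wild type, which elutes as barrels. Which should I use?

Wild type sounds more faithful, but these stocks also differ in how far their subunits are already committed to a structure. Flexible regions built into an assembly are probably unavailable for making droplets, so crowding produces clumps. With barrels I would be measuring peptide stuck to aggregates, and might call that partitioning or conclude that there are no droplets to enter.

I'll take the mutant, because the subunits need to be free before they are crowded. I'll start near 30 µM with 10% PEG and no urea, confirming round droplets before adding peptide. To check that condensation isn't peculiar to the mutation, I'll dissociate wild type in 4 M urea, then add PEG and salt with 3 M urea remaining, once I've checked that this keeps the subunits apart while sparing the core.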